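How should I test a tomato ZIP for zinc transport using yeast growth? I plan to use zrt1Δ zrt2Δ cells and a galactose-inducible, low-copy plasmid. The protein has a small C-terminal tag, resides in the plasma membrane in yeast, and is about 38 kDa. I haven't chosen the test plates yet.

Best answer. With any transporter, first ask which two spaces it connects. If both are inside the cell, it disturbs two pools together, and activity can show up as harm. An ER/Golgi ZIP can slow your mutant, probably by releasing excess zinc into the cytosol, and that calls for a rescue test with the permeable chelator TPEN.

Yours connects the medium to the cytosol, which is exactly the route that the mutant lacks, so ordinary complementation applies. Spot serial dilutions of the ZIP and empty-vector strains on low-zinc galactose medium, with the customary zinc-replete plate alongside. Better growth of the ZIP strain on low zinc is your evidence for uptake.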